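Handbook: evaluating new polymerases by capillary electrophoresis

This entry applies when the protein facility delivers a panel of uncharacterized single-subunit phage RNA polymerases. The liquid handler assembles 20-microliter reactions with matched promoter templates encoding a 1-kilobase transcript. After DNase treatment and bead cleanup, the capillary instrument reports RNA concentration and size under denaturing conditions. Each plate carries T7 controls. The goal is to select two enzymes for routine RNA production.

1. **Put every enzyme at pH 6.5 and 7.5 on the first plate.** Some peak steeply near 6.5, so ordinary T7 mix can underrate them about two- to sixfold. Stopping at 7.0 can miss most of that. The loss occurs during synthesis, so it affects any detector.

2. Use 40 mM MES for 6.5 and HEPES for 7.5, because Tris holds acidic pH poorly. Verify pH at 37 °C after adding NTPs and magnesium, which can shift it.

3. Include two buffers at one shared pH to distinguish buffer identity from acidity.

4. Give low but detectable producers a pH 6–9 series in 0.5 increments before rejection, since wider spacing can skip a peak.

5. Multiply RNA mass by the full-length fraction, since fragments are unusable. Rank each enzyme's best value against T7's best. If production requires a set pH, rank there instead.

6. Archive the pH profiles. Support for acidic optima is slim and rests on fluorescence, so these traces are your own check.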